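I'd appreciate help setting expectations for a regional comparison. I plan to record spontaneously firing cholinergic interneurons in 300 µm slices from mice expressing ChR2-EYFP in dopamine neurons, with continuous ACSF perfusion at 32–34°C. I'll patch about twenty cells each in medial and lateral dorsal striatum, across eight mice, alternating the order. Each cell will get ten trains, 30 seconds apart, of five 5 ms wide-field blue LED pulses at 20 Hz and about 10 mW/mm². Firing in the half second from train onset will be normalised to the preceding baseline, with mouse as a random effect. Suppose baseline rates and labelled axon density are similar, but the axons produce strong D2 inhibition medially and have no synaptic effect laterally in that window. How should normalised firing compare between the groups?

A cholinergic interneuron that has recovered from slicing sits in warm, flowing ACSF and fires through its own pacemaker currents. Once patched, it experiences about five minutes of testing. Whole-cell dialysis could slow its firing or weaken D2 signalling, but erasing strong inhibition would require severe rundown, which is unlikely this quickly with a GTP-containing internal solution. Normalising each train to its preceding baseline also absorbs slow drift in firing.

The cell also receives blue light, which could warm it or affect firing independently of ChR2. Each train delivers only 25 ms of illumination, or 0.25 mJ/mm². Even complete absorption within the slice would give roughly 0.2°C of warming, and actual absorption is much lower, with 30 seconds for cooling. Rivalling a D2 pause would probably take degrees. EYFP excitation generates no meaningful membrane current, and both regions receive the same light.

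Medially, dopamine arrives during the 205 ms train, and inhibition develops after a short delay and outlasts the final pulse. Rebound spikes could dilute the measured effect, but strong inhibition should occupy much of the half second, leaving most rebound outside it. Laterally, with no synaptic effect in that window, the cell simply continues pacemaking.

Normalised firing should therefore be clearly lower medially, well below 1 and approaching zero in cells that pause throughout, while lateral cells should average about 1. Individual trains will look noisy because each window normally holds only a few spikes, but the regional difference should be evident in the averages.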